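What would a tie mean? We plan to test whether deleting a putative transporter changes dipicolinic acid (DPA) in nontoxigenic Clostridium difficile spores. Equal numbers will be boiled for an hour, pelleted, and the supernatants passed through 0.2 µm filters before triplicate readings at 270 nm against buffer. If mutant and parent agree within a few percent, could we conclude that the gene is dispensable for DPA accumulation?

Best answer: Scattering by leftover spores is the usual suspect, but your filters remove them.

What remains is dissolved material that your blank lacks. An optical reading sums all contributors, so a difference in one can cancel a difference in another. In gels of silk and tissue matrix, the matrix's glow fades during crosslinking, possibly through oxidation, and masks the new fluorescence being measured.

For you, extra absorbers from the mutant could offset lost DPA, and you would dismiss a gene that matters. So no, a tie wouldn't establish normal content. In this species, spores containing almost no DPA can give high A270 without ever being boiled, and tight triplicates won't reveal that.

Make about three independent preparations per strain, each with an unboiled aliquot kept at 37°C for the hour. Report both readings and their difference. Then measure both supernatants by terbium fluorescence, using standards in Tris-buffered saline, and call DPA normal only if the amount released per spore matches the parent's.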